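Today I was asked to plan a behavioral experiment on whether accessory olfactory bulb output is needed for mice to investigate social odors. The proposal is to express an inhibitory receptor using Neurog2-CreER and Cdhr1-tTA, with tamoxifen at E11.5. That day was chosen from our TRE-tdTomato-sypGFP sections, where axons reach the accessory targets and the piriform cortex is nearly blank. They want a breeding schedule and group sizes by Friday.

The whole design assumes that E11.5 spares main bulb output, and these sections cannot establish that. This reporter barely displays main bulb mitral axons, so a mixed early population looks accessory-specific in mouse after mouse. The receptor transgene need not share that blind spot. I could end up suppressing part of ordinary smell and crediting the behavioral change to the accessory system.

Validation therefore goes first in the schedule. I will induce our tomato cross at E12.5, when mitral tagging peaks. A nearly blank piriform cortex then would confirm that its blankness at E11.5 is uninformative. Alongside that, I will repeat E11.5 with ROSA26-TRE-mGFP, using the same drivers and dose. I will follow any piriform fibers back through the lateral olfactory tract toward labeled mitral cells, and check that local neurons are not their source.

If that pathway is labeled, we need another way to restrict the receptor, perhaps local delivery with its spread verified. Either way, I will stain for the receptor itself in both parts of the bulb. Friday's group sizes will be conditional on those checks.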